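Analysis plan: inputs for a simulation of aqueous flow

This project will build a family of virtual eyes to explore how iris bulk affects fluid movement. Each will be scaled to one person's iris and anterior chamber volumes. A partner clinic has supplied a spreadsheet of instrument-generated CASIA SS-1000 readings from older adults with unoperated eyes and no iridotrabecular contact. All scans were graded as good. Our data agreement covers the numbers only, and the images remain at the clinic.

Add 3-3.5 µL to every iris volume before scaling the models, and reduce each chamber volume by about 1%. The iris adjustment is the one that matters. The scanner's outlines commonly stop short of the root, which pigment obscures, and of the pupil margin, which is hard to separate from the lens. A good quality grade does not exclude this, and raw readings would give virtual irises roughly 7-10% too small.

All adjusted inputs will be marked as estimates. Since the missing amount differs between eyes, we will rerun the simulations with iris additions from 0 to 8 µL and flag any conclusion that changes.

The default offset has limited support and may not hold for other software versions or patient groups. We will ask the clinic to correct a representative subset on site, extending the iris to the ciliary body junction, pupil margin and back of the pigment epithelium, and fixing the angle apex and lens surface. Once a second reader has approved those tracings, their mean differences from the original readings will replace our defaults.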